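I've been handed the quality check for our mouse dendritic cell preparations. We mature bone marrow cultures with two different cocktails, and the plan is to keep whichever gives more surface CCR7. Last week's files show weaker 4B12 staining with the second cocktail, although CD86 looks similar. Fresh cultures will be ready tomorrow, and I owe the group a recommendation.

Mature dendritic cells can secrete CCL19, which hides CCR7 from 4B12. My dimmer culture might simply have more occupied receptors. I need paired aliquots from both cultures, one mock-washed and one stripped in ice-cold 0.2 M acetic acid with 0.5 M NaCl. I'll neutralize promptly, wash twice and stain them together. If the dim culture catches up, I shouldn't reject it.

Reports of masking are mixed, so I'll first load cells with CCL19 on ice and try 15–60 second washes, looking for recovered staining with viability and unloaded cells' signal intact.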